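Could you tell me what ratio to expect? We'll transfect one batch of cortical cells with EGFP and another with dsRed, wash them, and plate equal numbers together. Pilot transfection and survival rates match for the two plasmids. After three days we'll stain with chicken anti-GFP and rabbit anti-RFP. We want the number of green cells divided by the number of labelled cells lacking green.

Unequal survival is the usual concern, but your matching rates take care of that.

Sorting cells by stain does depend on what each probe binds, since one that accepts both targets gives singly labelled cells a second colour. Some rabbit anti-RFP antibodies recognise EGFP in just this way. EGFP-only cells turn double-positive, dsRed-only cells stay red-only, and co-expression is overestimated.

To mislead you, though, that extra red would have to move a cell between your categories. Your batches are transfected separately, so each cell carries at most one reporter, and a green cell belongs to the EGFP batch however red it looks.

Expect a ratio near one, possibly with many yellow cells, which would not signify co-expression. Stain as planned, score every green cell as EGFP-expressing regardless of red signal, and score red-only cells as dsRed-expressing.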